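Thread fishing line through a Hydra lacking its head and foot, and head-promoting Wnt genes switch on. Some strains then sprout extra heads. The AEP strain activates the genes but sprouts none, possibly because its body inhibits them more strongly. Whenever later hurdles remain, counting good starts overcounts finishes.

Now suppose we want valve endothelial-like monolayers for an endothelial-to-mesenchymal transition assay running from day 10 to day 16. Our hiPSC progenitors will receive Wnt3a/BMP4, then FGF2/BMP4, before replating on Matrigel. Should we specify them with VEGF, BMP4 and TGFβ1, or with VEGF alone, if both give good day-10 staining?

That staining, like the Wnt signal, reports a good start. Our finish is an uninduced well that is still endothelial six days later. If it isn't, we will underestimate induction.

Three-factor cells can show little of the mesenchymal marker ACTA2 at day 10 and still turn mesenchymal unprompted, probably because BMP4 and TGFβ1 encourage the transition. So whereas in Hydra you change the strain, here you change the medium. Use VEGF alone, at 100 ng/mL in E6 from day 4, and keep controls on the full dose. That can hold them largely stable, but labs report mixed results and different drift times. For each line, check that uninduced day-16 cells keep their cobblestone shape, PECAM1 and nuclear NFATC1.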